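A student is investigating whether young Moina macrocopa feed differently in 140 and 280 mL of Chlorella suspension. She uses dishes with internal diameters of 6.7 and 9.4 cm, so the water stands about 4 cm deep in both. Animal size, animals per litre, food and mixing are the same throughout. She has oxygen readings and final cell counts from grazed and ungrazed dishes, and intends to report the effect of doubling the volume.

**1. Would higher clearance in the larger dishes demonstrate a volume effect?**

It would not, because she also changed shape. The ratio of water depth to diameter falls from about 0.6 to 0.4. Widening at a fixed depth generally raises clearance, whereas deepening at a fixed diameter lowers it. Doubling the fill in her narrow dishes could have suggested the opposite conclusion.

**2. Would matching oxygen readings and ungrazed counts settle the matter?**

They would not, because shape acts on the grazers. In relatively tall water, they rest more, swim more slowly and probably encounter fewer algae. A dish without animals cannot reveal that.

**3. How should she repeat the experiment?**

She should fix the ratio r and calculate diameter as (4V/(πr))^(1/3). At r = 0.6, 280 mL needs a diameter of 8.4 cm and a depth of 5.0 cm. Each geometry needs about six grazed and six ungrazed dishes. Because this scaling is inferred and still alters depth, she should ideally run both volumes at a second ratio and test for an interaction.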